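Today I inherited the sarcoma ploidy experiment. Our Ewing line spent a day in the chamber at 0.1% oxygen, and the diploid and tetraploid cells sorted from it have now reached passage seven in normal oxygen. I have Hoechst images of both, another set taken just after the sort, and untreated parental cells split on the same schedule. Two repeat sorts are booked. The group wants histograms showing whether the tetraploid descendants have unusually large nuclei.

Above all, I need a reference that never entered the chamber and has been passaged equally often. The sorted diploids are tempting, but their gate only recorded DNA content on sorting day. After severe hypoxia, their nuclei can enlarge over roughly six to ten passages until they resemble the tetraploids, while unexposed diploids stay put. Doubling nuclear volume at constant shape gives about 1.6 times the area, and dividing by enlarged diploids could flatten that to about one.

For the existing images, I will fall back on the untreated parental cells, stained at the matching passage. For the repeats, my plan is as follows.

1. I will sort diploids and tetraploids from both exposed and unexposed flasks, using a cell cycle reporter to tell tetraploid G1 from diploid G2/M.
2. I will image those four fractions and the parent after sorting, every few passages, and whenever we use them. Anyone needing exposed cells that are still diploid should take them early and verify their ploidy.
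3. I will convert each area to log2(area / median of unexposed diploids at that passage).
4. I will choose one set of bins from the pooled values, with room for large nuclei in both exposed fractions. Each group gets a median ratio and the share of nuclei above the reference's 95th percentile.
5. I will check that the reference holds steady. If the exposed histograms overlap, the early images will tell me which moved. Overlap alone shows neither a botched sort nor tetraploid reversion.
6. I will confirm ploidy by DNA cytometry, record purity after sorting, and compare the independent sorts, since a few stray tetraploids could take over a diploid flask.

The evidence for this drift is limited to nuclear areas in one line, so our own time course must show whether it happens here.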